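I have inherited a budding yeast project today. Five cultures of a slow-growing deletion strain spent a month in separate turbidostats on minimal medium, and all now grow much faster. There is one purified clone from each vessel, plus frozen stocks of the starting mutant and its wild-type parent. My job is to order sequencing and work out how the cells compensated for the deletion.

A turbidostat selects faster growth in healthy cells too, so even a gene mutated in all five clones could reflect adaptation to the vessel. I need independent wild-type cultures run identically for a month, since frozen wild type cannot show this. I'll sequence clones from both backgrounds, subtract their respective parents' variants, and treat genes hit in both as probable culture adaptations. Then I'll group the mutant-specific changes by pathway, because real suppressors may each appear only once. They remain candidates until I rebuild them in the starting mutant.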